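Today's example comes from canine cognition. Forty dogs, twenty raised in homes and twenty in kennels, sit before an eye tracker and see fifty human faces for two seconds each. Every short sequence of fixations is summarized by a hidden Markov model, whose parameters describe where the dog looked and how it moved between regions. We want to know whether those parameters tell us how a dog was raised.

Most of you would fit the models, cross-validate and shuffle the labels. Now imagine a classmate running your code tomorrow. Her computer draws different starting values, settles on different models, and may reach the opposite verdict. Mean accuracy can move by a few percentage points even over dozens of pictures, and that may be your whole effect. Your permutation test cannot see this, because every shuffle inherits the same fits.

So begin by committing to ten or more seeds. For each one, refit every dog's model for every face, keeping the number and ordering of states consistent. This is the step that matters most.

Next, be sparing with features. Forty dogs cannot support a couple of dozen parameters. Start with the first principal component, and admit others only through nested cross-validation.

Then cross-validate each face under each seed. Scaling, components and classifier all come from the training dogs, and you never scale the two groups separately.

Now shuffle rearing labels among whole dogs about 2,000 times, repeating that cross-validation. Where should the shuffled scores center? Near one half. If they sit much higher, hunt for leakage, which surplus features magnify.

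Finally, show every seed's mean, median, empirical chance and p-value. The median may be steadier, but it needs its own null distribution, which can center above one half. Never keep the best seed, least of all face by face, because that manufactures accuracy from noise. Mixed verdicts mean a fragile result. Unanimous verdicts mean stable computation, and replication still takes new dogs.

Examine fixation counts and durations as well, since they may catch differences the classifier misses. The evidence on the size of seed effects is narrow and comes from human viewers. Longer recordings or stronger effects may be steadier, and your table of seeds will tell you.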